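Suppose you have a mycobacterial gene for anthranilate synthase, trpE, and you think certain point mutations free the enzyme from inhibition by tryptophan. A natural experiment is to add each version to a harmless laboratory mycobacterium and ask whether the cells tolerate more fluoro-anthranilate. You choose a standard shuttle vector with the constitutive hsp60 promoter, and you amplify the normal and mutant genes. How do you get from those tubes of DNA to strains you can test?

The decision that matters most is which cells receive the ligation. For the mutants, choose the mycobacterium itself. Habit says DH5α, but you may get your wild-type plasmid and no correct mutants, however many colonies you pick. E. coli recognizes hsp60, and an enzyme with no brake, made from a multicopy plasmid, could drain chorismate or pile up anthranilate. You might object that the medium is rich, or that you left out the partner subunit. Do not rely on either.

So, first, prepare electrocompetent mycobacteria. Second, dephosphorylate the vector or clone directionally, because empty clones waste days, and set up a vector-only ligation too. The wild type can take the ordinary route.

Third, desalt the mutant ligations into water and electroporate most of each. Begin with a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω. Ligated DNA transforms poorly, so after recovery you plate every drop on 25 µg/mL kanamycin. M. smegmatis needs three to five days, and the vaccine strain BCG about three weeks.

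Fourth, run PCR across a junction between vector and insert. That tells you the orientation and ignores the chromosomal copy. The more colonies on your vector-only plate, the more candidates you screen.

Fifth, amplify the promoter and entire insert, digest the product, and sequence it. Resist moving the plasmid into E. coli for a miniprep, since you would meet the same barrier again.

Finally, test without tryptophan. Feedback resistance is dominant, so those strains should withstand more fluoro-anthranilate, while added wild-type trpE should look like empty vector.

This advice rests on little evidence. Toxicity is inferred, and extending it from BCG to other species is an assumption. You can check by putting a little of each ligation into DH5α and seeing whether only the wild type emerges. Sequence any rare mutant survivor fully, because it may be broken. If the wild type fails too, examine your ligation and cells first. And if your vector keeps the gene repressed in E. coli, simply clone as usual.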